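## When more iron may not mean more magnetosomes

After roughly 90% lysis with lysozyme and detergent, whole cells persist in magnetosome preparations through ten magnetic washes and a 60% sucrose cushion. These preparations also give more total iron than mechanically lysed ones. Total iron includes whatever is inside leftover cells, so using it to rank extraction methods can credit unreleased material as yield.

## Where the extra iron could come from

Leftover cells are a possible cause of the higher reading. Practical experience puts magnetite at only about 25–45% of cellular iron, so these cells could add other iron as well as unreleased crystals. An untested alternative is that the reagent damages magnetosome membranes, creating clumps that magnets recover better. The extra iron would then be released magnetite, so do not apply a correction based on percent lysis.

## Lyse mechanically to limit carryover

Disrupt a 10% (w/v) cell suspension at 4°C in 50 mM HEPES, 5 mM EDTA, pH 7.4. Either use a 20 kHz probe sonicator for 20 minutes at 70% amplitude, pulsing 1 second on and 1 second off, or homogenize once at 10 kpsi. Both methods avoid the carryover visible by electron microscopy, although a few clear images do not prove that no cells remain. Both break some chains, but fewer than enzymatic treatment does.

## Count leftover cells before ranking yields

If you must compare enzymatic or poorly lysed preparations, disperse each and count cells by phase-contrast microscopy alongside DNA staining, since damaged cells may lose DNA. Verify counting with a known number of added cells. Multiply counts by the starting culture's iron per cell to estimate the most iron leftovers could carry. A high estimate shows risk, not cause. If it covers much of the gap between preparations, or clumps could hide cells, re-extract mechanically instead of ranking by iron. Otherwise, use iron uncorrected.

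## When to trust total iron

This pattern is established for frozen, stationary-phase *Magnetospirillum gryphiswaldense* MSR-1 at laboratory scale with one lysozyme and detergent reagent. Count leftover cells with other strains or reagents too. Slightly incomplete lysis does not always raise iron: homogenization leaves a few percent of cells unlysed, yet gives iron similar to nearly complete sonication.

Total iron suits measuring washed preparations confirmed free of cells, quantifying chemically stripped and washed crystals, and matching well-mixed aliquots of one batch. When whole cells remain, rank yields by iron only after showing that those cells are too few to explain the difference.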